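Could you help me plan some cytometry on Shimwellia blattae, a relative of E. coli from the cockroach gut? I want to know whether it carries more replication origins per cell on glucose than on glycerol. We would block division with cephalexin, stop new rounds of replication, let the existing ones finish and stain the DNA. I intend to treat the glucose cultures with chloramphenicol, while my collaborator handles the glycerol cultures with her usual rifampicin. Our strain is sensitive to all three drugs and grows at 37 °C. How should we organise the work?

Before dividing up the work, test both drugs on halves of the same culture. Take two or three exponential cultures per medium, and give one half rifampicin at 300 µg/ml and the other chloramphenicol at 200 µg/ml, each with cephalexin at 36 µg/ml. These are E. coli doses and may need adjusting. After at least four hours at 37 °C, look for discrete peaks and a qPCR origin-to-terminus ratio near one, then compare mean chromosomes per cell.

In E. coli AS19 and MG1655, chloramphenicol gives the higher count, sometimes by about a quarter. My own suspicion is that origins go on firing for longer in it. The outcome varies among laboratories, and your species may behave differently, but your present design would credit any such gap to glucose. Tidy histograms would not expose the mistake, since they show only that replication ended.

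If the halves match within replicate variation, you can each keep your drug. Otherwise, both of you should use one that lets replication finish in both media, trying rifampicin first, and name it in your methods.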